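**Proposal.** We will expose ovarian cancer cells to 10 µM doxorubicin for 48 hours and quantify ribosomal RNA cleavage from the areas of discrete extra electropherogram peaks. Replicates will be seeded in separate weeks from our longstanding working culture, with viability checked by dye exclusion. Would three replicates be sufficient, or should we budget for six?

**Review.** All the replicates descend from one culture, so any activity it has acquired will recur faithfully and look like a treatment effect. Similarly, a kanamycin marker already in a bacterial strain can partly protect against gentamicin, letting unmodified cells pass as newly engineered ones.

Here the resident could be Mycoplasma, which can turn the diffuse degradation typical of clean treated cells into a few sharp peaks. Six replicates would only strengthen a false claim of specific cleavage, while your scoring would omit the real response.

Before fixing the number or interpreting any peaks, test the experimental cultures for Mycoplasma by PCR. If they are positive, use clean or cured and retested cells. Then divide all abnormal area, smear included, by the combined 28S and 18S areas, normalize to matched controls, and choose the replicate number from that index's variability.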